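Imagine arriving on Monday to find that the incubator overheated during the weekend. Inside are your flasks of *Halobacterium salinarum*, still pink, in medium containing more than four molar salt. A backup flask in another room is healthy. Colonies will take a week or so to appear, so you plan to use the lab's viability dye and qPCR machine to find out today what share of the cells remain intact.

Used in brine, propidium monoazide lets some dead cells pass as living. So transfer the cells into 2 M NaCl with 25 mM KCl, supported by 15% sucrose, and loosen their S-layer with 5 mM EDTA before dye and light. Healthy cells round up but keep their signal. Then amplify about 580 bases. You need both changes: expect dead-cell signal to arrive over ten cycles later than without dye, versus six if you skip EDTA and three with a short target. Only one strain supports this, so check live and killed controls.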